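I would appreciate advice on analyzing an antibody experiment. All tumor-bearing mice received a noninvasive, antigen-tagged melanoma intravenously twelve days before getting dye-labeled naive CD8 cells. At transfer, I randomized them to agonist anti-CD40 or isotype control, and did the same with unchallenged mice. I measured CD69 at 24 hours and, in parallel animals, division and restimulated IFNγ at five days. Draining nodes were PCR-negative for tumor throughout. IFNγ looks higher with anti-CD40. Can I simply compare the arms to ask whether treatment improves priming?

Yes, the ordinary comparison is appropriate.

Trouble arises when T cells are transferred about a day after tumor injection. Dying injected cells probably activate antigen-presenting cells then, giving an unusually good response. Comparing that with a late transfer can wrongly implicate growth or nodal invasion, when even small, stable lung nodules can activate T cells in clean nodes without generating many IFNγ producers.

Your tumors were all twelve days old at transfer. Both arms are well past that early window and share the same tumor age and nodal status, so proceed as planned.

1. Gate live, single, donor CD8 cells identically in all samples, preferably blind to treatment. Set the IFNγ gate using wells without peptide.
2. For each mouse, subtract the percentage positive without peptide from the percentage positive with peptide. Use this as the primary outcome.
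3. Multiply that percentage, divided by 100, by the donor cell count to obtain IFNγ producers per node. This shows whether a higher frequency also means more effectors.
4. Compare the two tumor-bearing arms with Welch's t test, treating each mouse as one observation. If you pooled separate runs, use a linear model that includes run. Plot every animal and report the difference with its 95% confidence interval.
5. Summarize CD69 and dye dilution by arm. Similar activation and division with more IFNγ would point to improved differentiation. If those rise too, better antigen presentation may contribute.
6. Inspect the unchallenged mice given anti-CD40. Their donor cells should remain largely undivided and IFNγ-negative if the effect requires tumor antigen.

If the difference holds, conclude that treatment improves effector generation against established nodules in this model. That alone won't identify what limits untreated priming. Laboratories disagree about how poorly untreated tumors prime, so check that baseline in your isotype arm.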